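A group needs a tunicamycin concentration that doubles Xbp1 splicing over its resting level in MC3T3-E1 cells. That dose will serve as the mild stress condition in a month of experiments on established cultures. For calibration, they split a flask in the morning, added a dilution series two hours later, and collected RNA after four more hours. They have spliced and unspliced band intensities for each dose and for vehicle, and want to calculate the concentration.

Begin with what the bands measure. If S and U are the spliced and unspliced intensities, the spliced fraction is f = S/(S + U), which cannot exceed 1. Call its resting value b. The desired concentration c satisfies f(c) = 2b.

A vehicle well supplies b only if its cells are at rest. MC3T3-E1 cells activate IRE1 while attaching and spreading, whether they were detached with trypsin or EDTA. At time t after plating, vehicle therefore reads b + p(t), where p is the contribution from replating. This term is substantial, is greatest near six hours, and is essentially gone by 24 hours.

The group harvested at 2 + 4 = 6 hours. Doubling their vehicle value sets a target of 2b + 2p, which overshoots the intended target by 2p. If b + p exceeds one half, that target is not even attainable.

Could subtraction rescue the curve? Let d(c) be the drug's increment in resting cells. Treated minus vehicle equals d(c) only if the treated fraction is b + p + d(c). Because splicing has a ceiling, that additivity may fail. Moreover, these samples never measure b separately from p. The dependable solution is to make p negligible by repeating the calibration.

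1. Seed all wells together on the same plastic, at least 24 hours before dosing, and record the surface and interval. Allow for daily doubling so they stay subconfluent.
2. Apply the dilution series and vehicle for four hours, and harvest them together. Include rested cells given 2 mM DTT for six hours to confirm that the assay responds.
3. Amplify across the 26-nucleotide intron and compute f for each lane.
4. Accept vehicle as b if it matches a subconfluent culture untouched for about 48 hours. If it is higher, wait longer after seeding.
5. Interpolate the concentration at which f reaches 2b, and report b with it.

That concentration now refers to resting cells, like those in which it will be used.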